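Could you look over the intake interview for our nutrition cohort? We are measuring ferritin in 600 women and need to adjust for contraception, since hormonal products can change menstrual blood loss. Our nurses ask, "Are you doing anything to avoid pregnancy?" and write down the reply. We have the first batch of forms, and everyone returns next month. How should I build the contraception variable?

These replies record what comes to a woman's mind and what she will share, so even an implant can go unmentioned. Naming methods can double implant and injectable reports in some settings. Modern gains can rival traditional gains when all methods count, and usually exceed them when only the most effective counts.

Next visit, ask your question about the past month, then describe and ask about every unmentioned method with every participant. Store both answers and run your ferritin model with each. Other groups' results are mixed, so check added reports against insertion or injection dates.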